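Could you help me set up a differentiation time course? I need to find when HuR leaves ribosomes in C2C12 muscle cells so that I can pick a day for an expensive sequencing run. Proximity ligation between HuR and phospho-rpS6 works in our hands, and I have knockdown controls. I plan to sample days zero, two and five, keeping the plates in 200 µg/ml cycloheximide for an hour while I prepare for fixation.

Drop the hour-long hold, because it could produce the very departure you want to date. That much cycloheximide for that long can diminish a regulator's ribosomal signal even though ribosomes remain on mRNA. Emetine can do likewise.

1. Prepare the fixative beforehand. On each day, give one set of wells vehicle and another 100 µg/ml cycloheximide for 15 minutes at 37 °C, then fix immediately.
2. Subtract that day's knockdown count from both, and divide the drug value by the vehicle value. You want about one. Where vehicle approaches background, this ratio becomes unstable, so inspect the counts directly.
3. Blot sister wells for phospho-eIF2α relative to total eIF2α. A rise over vehicle suggests initiation arrest. If it rises or dots are lost, treat more gently or skip the drug. HuR needs this check because the recipe has narrow support.
4. Measure HuR, phospho-rpS6 and total rpS6, since differentiation may change their abundance.
5. Choose the day when specific signal falls without a matching loss of epitopes. Before sequencing, confirm the shift on sucrose gradients, using puromycin as a release control.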